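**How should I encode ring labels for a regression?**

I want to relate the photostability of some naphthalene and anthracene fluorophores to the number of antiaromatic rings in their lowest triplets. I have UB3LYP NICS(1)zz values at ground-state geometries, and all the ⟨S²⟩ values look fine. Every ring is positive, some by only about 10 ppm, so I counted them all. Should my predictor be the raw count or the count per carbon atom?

Check the count before scaling it. UB3LYP overstates T1 NICS(1)zz in small acenes by some 10–30 ppm relative to full π-space CASSCF, however good ⟨S²⟩ looks, so you may be counting nonaromatic rings. Recalculate with CASSCF-GIAO using the whole valence π space if you can. Failing that, run UHF-GIAO with unchanged geometries and basis, as its error usually goes the other way. Count rings that both methods call antiaromatic, and treat modest values on opposite sides of zero as probably nonaromatic. Don't subtract a constant, because the discrepancy varies between rings.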